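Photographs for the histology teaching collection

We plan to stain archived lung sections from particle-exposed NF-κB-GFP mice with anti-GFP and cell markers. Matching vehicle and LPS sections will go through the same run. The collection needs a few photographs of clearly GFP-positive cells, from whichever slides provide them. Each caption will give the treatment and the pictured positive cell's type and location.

The captions describe positive cells only. Blank staining after particles becomes misleading when it is used to rule out responders, and this collection makes no claim about unstained cells. Follow the usual procedure.

1. Set the background from vehicle sections, so that selected cells stand clearly above it.
2. Keep acquisition settings fixed, so that photographs are comparable.
3. Overlay the marker channel to identify each selected cell.
4. Include a nearby airway or vessel to show its position.
5. File the photograph with its treatment, cell type and location, captioned as GFP-positive.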